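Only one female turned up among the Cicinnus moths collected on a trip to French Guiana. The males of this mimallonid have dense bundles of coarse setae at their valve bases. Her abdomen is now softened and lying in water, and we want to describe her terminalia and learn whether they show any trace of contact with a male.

Suppose mating leaves setae in her pouches. Then setae finally seen = setae initially held − setae lost in handling. Extension alone may remove most, although evidence is meager, so a nearly empty pouch could have started full. We therefore need the other two terms. Record the initial load by photographing the retracted terminalia from both surfaces before brushing or flushing. Capture the loss by extending slowly and saving each side's contents. Photograph again to check what remains. Finally, compare the saved setae with hers and the males' deciduous ones, since a male match suggests transfer.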